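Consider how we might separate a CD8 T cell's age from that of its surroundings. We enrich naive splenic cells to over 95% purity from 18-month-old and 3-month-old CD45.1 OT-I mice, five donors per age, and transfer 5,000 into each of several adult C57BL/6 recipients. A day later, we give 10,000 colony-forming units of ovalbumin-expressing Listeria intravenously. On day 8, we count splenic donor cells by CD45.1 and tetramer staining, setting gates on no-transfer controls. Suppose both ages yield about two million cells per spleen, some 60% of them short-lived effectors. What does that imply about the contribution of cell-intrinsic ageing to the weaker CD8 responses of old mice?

An old donor's T cell leaves an aged spleen, passes through enrichment and spends a day in an adult host before infection. It then meets antigen, dendritic cells and cytokines of the same quality as its younger counterpart does. Handling might remove frail cells, or the new surroundings might restore them. However, a day is unlikely to erase stable damage, and a defect that disappears on changing hosts is largely environmental anyway. Naive enrichment can exclude the memory-like cells that accumulate with age, which defines the population being tested.

The cell next meets its peptide through a high-affinity receptor. Such a strong signal could conceal a modest defect in activation threshold that a weaker clone would reveal. Yet fixing the receptor is what separates cellular ageing from changes in the repertoire, and a strong signal cannot substitute for the machinery of growth and division. Assuming roughly 10% engraftment, 500 cells must achieve about twelve net doublings to reach two million. A division rate just 10% lower would leave more than twofold fewer cells. The matching effector fractions also show that differentiation is preserved, so a large hidden defect is unlikely.

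As the clone expands, its members compete for antigen and cytokines, and a common ceiling could let slower cells catch up. That is mainly a problem with much larger transfers. A few hundred engrafted cells are close to a natural precursor number, so competition might soften a small difference but is unlikely to erase a major one.

The result implies that old naive CD8 cells retain essentially normal capacity to expand and form short-lived effectors in this infection. Intrinsic ageing of these cells therefore contributes little to the weaker primary response, pointing instead to the aged environment and to changes in precursor number or composition. Memory, killing and low-affinity responses were not measured. Transferring young cells into old hosts would directly test the environmental contribution.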